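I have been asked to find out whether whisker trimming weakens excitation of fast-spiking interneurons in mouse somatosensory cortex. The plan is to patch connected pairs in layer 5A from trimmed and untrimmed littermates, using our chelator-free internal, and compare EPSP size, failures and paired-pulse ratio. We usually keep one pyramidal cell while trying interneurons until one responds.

That search worries me, because it dialyses the pyramidal cell for a variable time. At this connection in rats, presynaptic dialysis appears to raise release probability even without chelator. EPSPs roughly double over 20–30 minutes as failures and paired-pulse ratio drop. If partners take longer to find in trimmed mice, I could miss a real weakening.

I cannot assume mice behave alike, since even the corresponding rat layer 2/3 synapse holds steady. I will log both break-ins and follow quickly found pairs for 50 minutes, giving two spikes every ten seconds. Five-sweep averages, normalised to the last ten minutes, will show any plateau.

If responses grow, I need to locate the cause directly, because postsynaptic changes can also shift the ratio and failure detection. I will keep an interneuron for at least 45 minutes and patch a fresh connected pyramidal cell, then do the reverse in other pairs. Whichever replacement restarts the growth tells me whose break-in sets the clock. Then I will compare groups at matched times, both early and at plateau.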